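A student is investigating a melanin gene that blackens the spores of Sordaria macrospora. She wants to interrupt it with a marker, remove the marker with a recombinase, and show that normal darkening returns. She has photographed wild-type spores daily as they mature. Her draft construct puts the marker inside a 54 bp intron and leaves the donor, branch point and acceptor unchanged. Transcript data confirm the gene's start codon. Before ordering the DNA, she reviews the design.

Question 1. Will removing the marker guarantee normal darkening?

No. Cre leaves a loxP scar, which can substantially impair a short intron's gene even with every splice signal present.

Question 2. What should she change?

She should insert about 7 bp before the start codon, deleting nothing and adding no start codon. The cassette silences from either site, but upstream scars can be almost harmless.

Question 3. Can she rely on this?

Not without checking, because findings are few and vary between labs. She should compare darkening onset and intensity in several genotyped excisants and wild type.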